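Room air holds about 0.04% carbon dioxide, and body tissue about 5%. An antifungal that blocks unsaturated fat production can seem useless against Cryptococcus in the first atmosphere yet work in the second, possibly because the gas reshapes the fungus's membrane.

Dense gel, tested alone, seems equally unpromising for growing blood vessels. Around a brain organoid it succeeds, breaking down and delivering vessel cells to the tissue. Each simplified test leaves out the circumstance that produces the effect.

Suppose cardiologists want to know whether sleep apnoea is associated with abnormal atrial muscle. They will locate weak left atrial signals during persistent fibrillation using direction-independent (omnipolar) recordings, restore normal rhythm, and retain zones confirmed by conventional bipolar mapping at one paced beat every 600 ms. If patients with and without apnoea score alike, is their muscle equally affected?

Again a circumstance has been removed, and whatever depends on it will go unseen. The fibrillating heart's speed is the equivalent of the carbon dioxide or the organoid. Without it, both groups lose their rate-dependent zones, along with any difference between them in those zones.

Equal scores would leave the question open, because slow pacing cannot show that the discarded zones were artefacts. Some nine-tenths return at 250 ms. The team should map at both intervals with the same 0.5 mV threshold, then compare three counts: fixed zones, still low at 600 ms; functional zones, low only at 250 ms; and unconfirmed zones, normal at both.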